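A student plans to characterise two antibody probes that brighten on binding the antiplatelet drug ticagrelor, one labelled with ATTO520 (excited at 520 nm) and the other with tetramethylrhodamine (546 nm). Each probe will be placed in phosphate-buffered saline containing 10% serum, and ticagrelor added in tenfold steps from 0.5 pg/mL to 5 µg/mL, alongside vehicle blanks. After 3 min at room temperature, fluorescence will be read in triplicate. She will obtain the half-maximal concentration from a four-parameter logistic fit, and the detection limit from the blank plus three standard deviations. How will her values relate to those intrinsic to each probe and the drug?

The fit uses the ticagrelor she adds, whereas the antibody responds to free drug. Ticagrelor is more than 99% protein-bound in plasma, and 10% serum still contains roughly 60 µM albumin, well above her highest dose of about 10 µM. Scaling from plasma binding, only roughly 2–10% would remain free. The antibody can draw drug off albumin, but that competition still raises the total concentration needed.

Probe concentration also matters. At equilibrium, the midpoint is approximately the dissociation constant divided by the free fraction, plus half the binding-site concentration. With a very tight antibody used at nanomolar levels, it may largely measure how much probe is present. Three minutes may also be too short at low concentrations, pushing the midpoint higher, which a later reread would reveal.

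Her values will therefore be apparent ones for this assay in 10% serum. Expect half-maximal concentrations above the intrinsic values, by roughly ten- to fiftyfold from serum binding if affinity sets the midpoint, with a smaller serum-versus-buffer shift if probe concentration dominates. Detection limits will probably be higher too, and they also depend on background noise and each dye's response, so they are never purely intrinsic. Albumin may interact differently with the two dyes, so even their ranking could change. She should repeat the titrations in serum-free buffer, at two probe concentrations and with finer steps near the midpoint, and report the serum values separately as total drug.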